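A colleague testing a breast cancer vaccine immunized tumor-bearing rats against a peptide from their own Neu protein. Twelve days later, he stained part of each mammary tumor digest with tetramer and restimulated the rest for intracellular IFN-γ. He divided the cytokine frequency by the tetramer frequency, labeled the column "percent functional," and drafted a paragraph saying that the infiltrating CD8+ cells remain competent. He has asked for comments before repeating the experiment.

The column cannot support that paragraph. Freshly primed, self-reactive T cells in tumors may bind tetramer too poorly to be seen, yet release some IFN-γ under strong stimulation. The denominator then shrinks, and impaired cells appear competent.

In the repeat, he should run both assays on perfused tumors and matched blood, keep CD3-low and CD8-low cells, and subtract background. He should show both frequencies and replace his column with relative detection, the tetramer percentage divided by the IFN-γ percentage. Values below one in tumors but around one in blood would suggest that the tetramer misses infiltrating cells. This expectation rests on narrow evidence in mice, so his paired samples must establish whether it applies to rats. Neither count is a true total.

Competence needs its own measurements. He should dilute peptide tenfold at each step, verify a plateau, and scale responses to each sample's highest dose. Lower tumor responses at middle doses mean reduced functional avidity. He should also compare IFN-γ brightness, TNF-α and CD107a among producers from tumor, blood and identically digested spleen.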